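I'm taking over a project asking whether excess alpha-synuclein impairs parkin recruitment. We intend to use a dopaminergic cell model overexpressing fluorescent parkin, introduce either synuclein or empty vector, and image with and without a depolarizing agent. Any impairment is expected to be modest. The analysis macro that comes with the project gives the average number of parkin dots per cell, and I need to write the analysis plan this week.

A modest defect could escape that macro. In SH-SY5Y cells overexpressing tagged parkin, counts respond to depolarization but can overlook partial drug inhibition that brightness and area reveal. The likeliest reason is that one or two large dots weaken without going away.

I'll record counts, summed dot area per cell, and mean dot fluorescence divided by that of the remaining cytoplasm. Seeing counts resolve deliberately part-inhibited wells equally well across three plates would win me back to them. Until then, if our dots are few and large, area and brightness lead.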